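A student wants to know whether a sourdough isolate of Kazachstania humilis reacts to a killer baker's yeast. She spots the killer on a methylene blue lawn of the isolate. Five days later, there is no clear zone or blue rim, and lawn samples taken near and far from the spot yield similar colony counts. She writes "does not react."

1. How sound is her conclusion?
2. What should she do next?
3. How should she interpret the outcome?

**Answer 1.** Her quick verdict could misclassify a responder. All three readouts track inhibition or death, yet cells can survive and elongate, forming a late, raised white halo.

**Answer 2.** She should repeat with a toxin-cured producer alongside, incubate longer, and compare elongated-to-normal cell ratios microscopically beside both spots and in distant lawn. Timing is poorly established, so two weeks is only a starting guess.

**Answer 3.** Extra elongation beside the killer alone supports a toxin response. A negative requires no inhibition, death or shape change after extended incubation with working controls.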